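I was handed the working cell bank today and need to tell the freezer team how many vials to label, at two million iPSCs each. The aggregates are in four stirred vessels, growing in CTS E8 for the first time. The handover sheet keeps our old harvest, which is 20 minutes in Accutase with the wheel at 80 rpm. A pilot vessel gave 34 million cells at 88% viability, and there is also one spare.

Answering 68 vials could build a large, avoidable loss into the bank. With a changed medium, stirring might lose half the cells, and viability cannot register cells that have disintegrated.

I'll sample the spare while it is fully suspended, digest that sample in a tube for the same 20 minutes with only flicking and final trituration, and scale its count to the remaining culture. The stirred harvest total divided by that number is my recovery.

If it falls below our old medium's, I'll provisionally suspect shear and test gentler dissociation. Overdigestion alone wouldn't explain a gap between equally long digests.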